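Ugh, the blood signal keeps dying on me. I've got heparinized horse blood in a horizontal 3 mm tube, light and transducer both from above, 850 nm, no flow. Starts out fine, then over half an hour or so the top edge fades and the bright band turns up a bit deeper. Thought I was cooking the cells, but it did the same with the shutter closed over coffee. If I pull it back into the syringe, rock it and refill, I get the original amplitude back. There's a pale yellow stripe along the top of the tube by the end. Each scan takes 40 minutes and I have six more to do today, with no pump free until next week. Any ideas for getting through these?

Your red cells are settling, which horse blood does very quickly. The yellow stripe is plasma.

1. For today, put a syringe on each end and gently push the blood back and forth every two or three minutes, between acquisitions. Clamp the tube so it can't shift, avoid bubbles, and keep the delay before acquiring consistent.
2. If you can't pause, spin at about 1,000 g for ten minutes, wash twice in PBS, and resuspend in PBS at the original hematocrit. Removing plasma stops the stacking that speeds settling, though amplitude may change. Check that it lasts 40 minutes.
3. If you only need an absorber, use diluted India ink or freeze-thawed, lysed blood. Lysed blood can read lower than intact blood despite having the same hemoglobin, so don't compare their amplitudes directly.

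Rock the stock before every refill, and repeat your first position at the end to check for fading.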